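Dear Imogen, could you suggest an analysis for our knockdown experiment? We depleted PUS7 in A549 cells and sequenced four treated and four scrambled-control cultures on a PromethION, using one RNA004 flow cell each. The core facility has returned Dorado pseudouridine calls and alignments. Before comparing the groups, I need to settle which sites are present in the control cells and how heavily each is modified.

Start by sequencing unmodified in vitro transcripts with identical Dorado settings. At nonvariant sites with at least 20 classified, reference-matching reads, subtract the unmodified RNA's false-positive rate for the same centred 9-mer from the modified fraction. Keep sites reaching 20%.

Do not require U-to-C miscalls, which RNA004 often barely produces at real pseudouridines, or count C calls, which may be variants or mismapping. Only independently supported sites merit high confidence. Experience differs between labs, so check that this holds for your key targets using matched modified and unmodified oligonucleotides.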